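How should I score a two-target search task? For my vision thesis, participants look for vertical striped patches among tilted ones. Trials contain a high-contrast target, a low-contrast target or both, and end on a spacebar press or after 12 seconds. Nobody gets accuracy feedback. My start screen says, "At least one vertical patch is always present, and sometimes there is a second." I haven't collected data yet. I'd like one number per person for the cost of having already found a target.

The number you want is the subsequent search miss estimate:

SSM = P(high-contrast hit alone) × P(low-contrast hit alone) − P(both hit on two-target trials).

The product predicts how often a person would get both if the detections were independent. However, your start screen will push that product up. "Always present" tells people that stopping before a first find is certainly wrong, while "sometimes" permits stopping after it. They work harder for lone faint patches, find both about as often as they otherwise would, and end up with a larger SSM. The added part can be as large as the effect you would otherwise measure, or larger, although that size is not well established.

So first, rewrite the screen: "There can be up to two vertical patches, and there may be none. Click those you find and press space." Make sure space works with nothing selected, and that no other material guarantees a target. Mixing in blank trials avoids deceiving anyone.

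Second, generate your one-target trials from the two-target layouts, tilting each target in turn into a distractor. Scatter the related layouts over separate blocks. Position and clutter are then matched when you apply the formula to each participant.

Third, run a few pilot volunteers and look at total trial duration when a lone target was missed versus found. Count timeouts as 12 seconds. People who accept that a trial can be empty will often quit voluntarily. If nearly all their misses hit the deadline, especially alongside stray clicks on distractors, something in your text or interface is probably still promising a target.

Finally, put the verbatim instructions in your thesis, with single-target and dual-target accuracy shown separately. A difference in SSM that comes only from the baseline is no evidence of worse second-target detection.

Wording should matter less if you add feedback on every trial or lone targets are almost always found. And if you are simulating a job where a target really is certain, keep your sentence and limit your claims to that situation.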